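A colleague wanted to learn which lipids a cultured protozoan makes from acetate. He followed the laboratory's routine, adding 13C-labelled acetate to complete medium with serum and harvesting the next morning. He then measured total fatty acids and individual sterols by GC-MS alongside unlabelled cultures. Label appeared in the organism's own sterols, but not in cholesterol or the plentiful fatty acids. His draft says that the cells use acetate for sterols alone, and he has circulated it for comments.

The fatty acids are plentiful and the medium contains serum, so much of that pool may have arrived ready-made. Its size says little about how much acetate it receives, but strongly affects whether the label can be seen. In procyclic trypanosomes, where fatty acids outweigh sterols five- to tenfold, similar incorporation can leave sterols visibly enriched and fatty acids at natural background. The draft's conclusion therefore needs more work.

First, he should predict each pool's excess enrichment by dividing tracer carbon incorporated by total carbon present. The incorporation estimate must be independent of the flat signal. If the prediction is close to the variation among controls, he should switch to 14C, which has almost no natural background.

A suitable starting recipe is about 10^8 cells in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate for 16 hours. Glucose, threonine and leucine must match across cultures, because competing precursors can change the split. Extracted lipids are transesterified for an hour at 80°C in methanol and sulfuric acid (40:1), and thin-layer chromatography then separates methyl esters from sterols for counting. Each band's dpm, divided by the medium's dpm per nmol of total acetate, gives an amount to normalise by time and cell number. This captures retained label only, excluding other precursors and carbon lost on the way.

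His 13C cultures remain useful when each sterol is plotted individually. Labelled endogenous species confirm uptake, and imported cholesterol serves as a negative control. Fatty acid enrichment should be reported as below detection. He should not multiply an insignificant excess by pool size to claim a rate, but he can use the detection limit to set a ceiling and compare the radiolabel result with it.

Dilution is the likely explanation for such discrepancies, though it has not been directly tested and may be incomplete. He can probe it by seeing whether delipidated serum, longer labelling or more sensitive isotopologue analysis reveals enrichment.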